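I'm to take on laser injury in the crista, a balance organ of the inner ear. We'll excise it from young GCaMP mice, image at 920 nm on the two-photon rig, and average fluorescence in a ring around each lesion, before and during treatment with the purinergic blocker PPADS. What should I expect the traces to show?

I'll be collecting light from material that I'm actively altering. Its native glow needn't hold still, and any shift will look like reporter activity. In tissue-matrix gels, crosslinking reagents dim the background, possibly by oxidation, and mask a real rise.

My likelier error is an overestimate. Injured cochlear epithelium can brighten with no indicator at all, probably as supporting cells shrink, for about a minute and less strongly in PPADS. That's only a suspicion for the crista, but the transient, blockable rise I expect wouldn't prove calcium.

I'll give several indicator-negative littermates identical lesions, imaging settings and drug treatment. I'll call the rise calcium only if it traces expressing cells and its ΔF clearly exceeds theirs.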